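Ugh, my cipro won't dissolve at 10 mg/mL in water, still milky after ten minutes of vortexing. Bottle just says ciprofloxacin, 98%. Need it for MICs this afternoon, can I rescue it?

Yes, add acid. You almost certainly have the free base, which barely dissolves at neutral pH.

- Add 1 M HCl a little at a time, vortexing until clear. Expect about 30 to 40 µL per mL of suspension, and correct the concentration for the added volume.
- If it stays cloudy, dilute to 1 mg/mL with water and warm briefly to 37 °C, or start again at that concentration in 0.01 M HCl.
- Filter sterilize only once clear, or you will remove drug. Make intermediate dilutions in water, since PBS can precipitate it.

The broth will handle the acid at usual MIC concentrations. Include E. coli ATCC 25922 if you have it, which should read 0.004 to 0.016 µg/mL.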